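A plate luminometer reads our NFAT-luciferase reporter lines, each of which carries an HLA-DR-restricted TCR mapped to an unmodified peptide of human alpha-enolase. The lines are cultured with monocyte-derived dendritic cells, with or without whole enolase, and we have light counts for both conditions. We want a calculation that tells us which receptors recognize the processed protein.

Start from the sources of light. As an approximation, let T be HLA-independent activity, E the response to whatever the presenters already display, and A the response to added protein.

Unloaded wells give U = T + E, and loaded wells give L = T + E + A. Therefore:

L/U = 1 + A/(T + E).

Dendritic cells make enolase, so E can be large precisely because a TCR recognizes it. The ratio then approaches one, rejecting a genuine responder.

Separating E requires another measurement. Treat unloaded presenters with anti-HLA-DR or its isotype, each at 10 µg/mL. Blockade removes E, giving:

E ≈ U(isotype) − U(blocked), while A ≈ L − U.

Treat loaded wells likewise to confirm that A is blockable, and judge both terms against replicate variation and an irrelevant TCR. When E is large, keep the receptor and measure A on the same donor's monocytes, where E may be smaller.

E could also contain alloreactivity or cross-reactivity. Attributing it to enolase requires knockdown in the presenters and further donors sharing only the restricting allele.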